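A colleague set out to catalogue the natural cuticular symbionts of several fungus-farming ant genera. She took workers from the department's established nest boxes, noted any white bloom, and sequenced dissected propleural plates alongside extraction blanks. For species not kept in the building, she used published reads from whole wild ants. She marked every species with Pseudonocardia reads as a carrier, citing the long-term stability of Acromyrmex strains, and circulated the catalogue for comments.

The dissections and blanks were sound, but neither source of data establishes natural cuticular carriage.

The nest-box samples have the right tissue and an uncertain history. Pseudonocardia can settle on captive ants whose wild conspecifics lack it, probably by feeding on glandular secretions. Blanks cannot expose this, since the bacteria are on the ant before extraction begins. Stability in Acromyrmex does not settle the matter for other genera, and a bloom does not identify its bacteria.

The published samples have the right history and an uncertain tissue. Their reads could come from gut Pseudonocardia, which falls in the same 97% cluster as the cuticular form.

She should change both sets of entries to unknown, then obtain young workers and foragers preserved at several wild nests per species. Plates and guts should be sequenced apart. A species regains carrier status if its wild plates are consistently positive. If they are negative after adequate sampling, she should record absence for that population and describe any nest-box positive as probably acquired indoors. Her existing plate data remain good evidence of which ants can host the bacterium.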